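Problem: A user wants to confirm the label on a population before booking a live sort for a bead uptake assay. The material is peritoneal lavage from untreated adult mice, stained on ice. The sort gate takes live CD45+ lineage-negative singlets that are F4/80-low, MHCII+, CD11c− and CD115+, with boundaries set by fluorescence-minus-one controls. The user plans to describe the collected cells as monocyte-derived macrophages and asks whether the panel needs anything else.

The standard practice is to read CD115 as a macrophage marker, which goes wrong when an F4/80-low MHCII+ gate includes cells that also express CD11c. In the resting peritoneum, those double positives combine macrophages with apparent conventional dendritic cells, and dividing them takes intracellular RELMα staining because CD64 and CD206 are inadequate.

This gate, however, accepts only CD11c− cells, so the mixed subset never enters the collection tube. CD115+ CD11c− cells depend on CCR2 for replenishment and count as monocyte-derived macrophages whether or not they contain RELMα. Staining for it would change no assignments, and the necessary fixation would kill the cells needed for the assay.

Go ahead with the existing panel. Keep the suspension chilled until sorting so that CD115 stays detectable, retain the control-based boundaries, and rerun a small portion of the collected cells to check purity as usual. In the report, give the full gate and describe the cells as CD11c− monocyte-derived macrophages, so that readers know which population the uptake measurements represent.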